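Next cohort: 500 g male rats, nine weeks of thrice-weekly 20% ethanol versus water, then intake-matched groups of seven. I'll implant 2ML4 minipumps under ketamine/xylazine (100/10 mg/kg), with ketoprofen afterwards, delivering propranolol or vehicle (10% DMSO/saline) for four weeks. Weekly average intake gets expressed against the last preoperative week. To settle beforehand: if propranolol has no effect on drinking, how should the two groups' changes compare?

I'm comparing each rat with its preoperative self, so what else has changed? It has had ketamine/xylazine, surgery and ketoprofen, and now carries a sizeable pump delivering DMSO. Those could plausibly depress drinking for several days, and against baseline alone that would look like a drug effect. But the vehicle rats get all of them too. The solvent amounts to only about 6 µl of DMSO daily, which is very little for a 500 g rat.

Would the shared disturbance really cancel? It might not if propranolol substantially altered recovery, but infusion starts gradually, and I see little reason to expect a difference big enough to shift weeks of drinking.

I also wonder about dividing by a single baseline week, since an unusually high week tends to be followed by a fall. With groups matched on intake, though, that drift should be similar in both, as should any continued escalation.

So if propranolol does nothing, I expect both groups to change by about the same amount, within the scatter of seven rats each. Both may dip in week one and then recover, and neither need stay at 100% of baseline. I'd read the drug effect from the difference between their changes, which should centre on zero.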